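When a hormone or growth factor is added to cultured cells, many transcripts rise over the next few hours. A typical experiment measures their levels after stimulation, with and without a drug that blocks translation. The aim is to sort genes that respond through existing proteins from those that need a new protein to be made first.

1. **Map the response at 0.5, 1, 2 and 4 h.** Onset tells you when to test, although it cannot establish class.
2. **Test at onset and again later.** This step matters most. Under cycloheximide, a transcript substantially inhibited at 1 h can look unaffected at 2 h, probably through stress signalling and missing repressors.
3. **Include untreated (U), stimulated (S), inhibitor-only (C) and combined (B) cultures.** Start with 20 μM cycloheximide, given 10 minutes early, and match exposures. C reveals the drug's own effect, but a low value cannot rule out hidden inhibition.
4. **Quantify inhibition wherever induction is significant.** On a linear scale, compare 1 − (B − U)/(S − U) with 1 − (B − C)/(S − U). Disagreement about class marks an uncertain call.
5. **Use the whole series, because recovery does not cancel early dependence.** Under 20% throughout is immediate early, and 20–80% early is probable second phase. Over 80%, with C unchanged, is clear second phase.
6. **Plot everything and report late-only resistance as unresolved.** These working thresholds come from one cell type and stimulus, so your system's timing may differ.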